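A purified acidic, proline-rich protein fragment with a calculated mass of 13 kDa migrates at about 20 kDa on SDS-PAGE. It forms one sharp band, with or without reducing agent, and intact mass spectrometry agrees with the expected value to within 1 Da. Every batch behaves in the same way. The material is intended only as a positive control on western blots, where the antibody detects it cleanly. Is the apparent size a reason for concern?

No, this is normal for an acidic, proline-rich fragment, and you can go ahead and use it. Acidic sequences bind less SDS than typical proteins, and prolines keep the chain stiff and extended, so both make it run more slowly than the markers would predict. An apparent 20 kDa for a true 13 kDa is well within the usual range.

The intact mass is the measurement to trust. Agreement within 1 Da rules out an uncleaved tag, an extension or a sizeable modification, while the single sharp band, unchanged by reduction and consistent between batches, points to a uniform product. No further characterization is needed for a western control.

Put "calculated mass 13 kDa, runs at about 20 kDa" on the tube and in the protocol so that nobody mistakes it for the wrong protein. The apparent size may shift a little if you change the gel system or prestained ladder.

For routine use, freeze small aliquots in sample buffer and load enough to give a signal similar to your samples, often 1 to 10 ng. If the band ever looks weak after a change in transfer conditions, try 0.2 µm PVDF and a shorter transfer, since small acidic proteins can pass through the membrane.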